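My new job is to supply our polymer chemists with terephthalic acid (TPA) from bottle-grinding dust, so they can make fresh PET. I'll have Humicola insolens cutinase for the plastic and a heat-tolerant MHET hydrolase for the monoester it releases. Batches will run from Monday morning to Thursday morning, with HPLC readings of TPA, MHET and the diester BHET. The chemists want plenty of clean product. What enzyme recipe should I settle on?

The natural first move is to titrate in helper until Tuesday's chromatogram shows almost nothing but TPA. But that could give me very clean product from very little plastic. When free KL-MHETase accompanies FAST-PETase on dilute powder, more helper means higher purity and lower conversion at 24 hours. Ranking by Tuesday's yield could mislead me too, since in that system an in-between dose starts behind and is ahead at 48 hours.

Not every lab gets the same result, and my enzymes are different, so I need my own comparison. That means nine bottles with identical cutinase: three with no helper, three with one helper molecule per three of cutinase, and three with equal numbers. I'll sample them all on Tuesday and Thursday.

For conversion, I'll add up the moles of TPA, MHET and BHET, multiply by 192.2 g/mol and divide by the grams of PET weighed in. Purity gets its own column.

If the blends never trail plain cutinase, I'll dose for clean product within that range. If they come from behind, I'll take Thursday's winner. If they're still losing, I'll digest with cutinase alone, filter, and clear the MHET afterward.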